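A microbiologist would naturally assume that blood serum either kills a strain or doesn't. Yet a probiotic E. coli that dies in serum after growth in rich broth can multiply in it after growth in minimal medium. Nobody knows why.

Cell biologists meet something similar. Peroxide links the protein p53 into complexes in cells raised on low glucose, but hardly at all after high glucose, probably because well-fed cells undo the links. In both cases, an apparently fixed property depends on earlier meals.

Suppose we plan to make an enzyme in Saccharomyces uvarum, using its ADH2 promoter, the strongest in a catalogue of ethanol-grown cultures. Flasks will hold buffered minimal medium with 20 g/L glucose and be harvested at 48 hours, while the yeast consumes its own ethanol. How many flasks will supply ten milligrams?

That calculation borrows a number from cells with another upbringing, and cells carry their past into identical surroundings. The catalogue, like the rich broth, may flatter: its cells never ran out of glucose, and we could prepare far too few flasks.

In baker's yeast, strength on ethanol does not predict strength after glucose exhaustion. In minimal medium, expect ADH2 to give roughly thirtyfold less, although the evidence is thin and the cause uncertain. SSA1 and HXT7 do rise across that transition, peaking near 48 and 24 hours respectively. For S. uvarum this is only a suspicion, so put all three ahead of GFP at one locus and follow them in the production medium, about every four hours around glucose exhaustion and onward to harvest. Favour SSA1 initially, try the enzyme behind the best two, and calculate the flask number from the better yield.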